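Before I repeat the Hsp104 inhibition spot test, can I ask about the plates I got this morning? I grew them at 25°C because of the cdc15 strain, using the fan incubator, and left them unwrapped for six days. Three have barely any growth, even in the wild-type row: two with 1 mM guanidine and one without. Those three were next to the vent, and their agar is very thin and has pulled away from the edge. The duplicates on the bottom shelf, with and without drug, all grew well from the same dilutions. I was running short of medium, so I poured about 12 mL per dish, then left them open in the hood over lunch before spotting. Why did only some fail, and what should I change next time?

Those three plates almost certainly dried out. Thin agar pulling away from the edge is the giveaway, and a 12 mL pour had little water to spare after an open lunchtime in the hood and six days beside the vent. As agar dries, its solutes concentrate and growth stalls. Guanidine isn't the cause, since a drug-free plate failed too, and the good duplicates clear your cells and dilutions.

Next time, pour 25 to 30 mL per 90 mm dish, making fewer plates if medium is short. Dry them in the hood only until the surface moisture disappears, usually 10 to 20 minutes. Once the spots have soaked in, incubate them inverted on the bottom shelf, in a loosely closed box with a damp paper towel. Parafilm or an incubator without a fan would also work.

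Stay at 25°C for the cdc15 strain, keep drug and control plates together, and photograph daily from day two. Three or four days is often enough. If you want to check the new arrangement, weigh a plate before and after, aiming to lose no more than about 5% of the agar weight.

Discard the three failures and score the bottom shelf set, but confirm any subtle differences in the repeat, because even those plates may have lost enough water to raise the guanidine concentration.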